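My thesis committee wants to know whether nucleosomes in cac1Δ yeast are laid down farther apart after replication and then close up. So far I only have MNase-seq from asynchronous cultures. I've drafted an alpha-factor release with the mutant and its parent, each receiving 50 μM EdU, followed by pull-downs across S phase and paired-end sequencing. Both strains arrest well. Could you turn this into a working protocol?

Take EdU out of both cultures and mark replication with a heavy-to-light isotope shift. The parent tolerates 50 μM, but cac1Δ can respond with checkpoint activation and a severely impaired S phase. Waiting longer would still give you stressed cells. This rests on qualitative evidence, which you can check by comparing S-phase progression and checkpoint activation with and without EdU.

Make the DNA uniformly heavy by growth at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Arrest for 90 minutes, filter, wash and hold for another 60 in light rich medium with alpha factor. Release into light medium at 23°C, fixing roughly every five minutes between 33 and 60 minutes, then at 80.

Load purified MNase fragments into CsCl at 1.4 g per gram of Tris-EDTA. In a vertical rotor, run 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5. Collect about 20 fractions, then dialyse and sequence the replicated heavy-light and unreplicated heavy-heavy pools.

Once early replicated reads show similar origin peaks in both strains, compare promoter-aligned nucleosomes and dinucleosome lengths. Expect nascent mutant spacing to widen by about 5 bp, then largely recover.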